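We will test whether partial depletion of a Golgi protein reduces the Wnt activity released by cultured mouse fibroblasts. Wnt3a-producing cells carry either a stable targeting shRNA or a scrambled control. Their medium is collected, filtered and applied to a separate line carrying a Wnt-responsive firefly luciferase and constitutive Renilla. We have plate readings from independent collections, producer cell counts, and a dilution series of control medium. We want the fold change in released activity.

The analysis will be a standard comparison of knockdown and control media. A reporter can distort a partial knockdown when both occupy the same cells or animal, because a burden that controls tolerate may push depleted tissue past a threshold. In that situation, the knockdown must be examined with and without the reporter. Here the luciferase resides in separate cells that receive only harvested medium. It cannot affect the producers, and no additional genotypes are needed.

We will divide firefly by Renilla in each well and average technical replicates. Using the dilution series, we will convert each value into an equivalent amount of control medium, then divide by the producer cell count. Samples above the responsive range will be diluted and measured again.

For each collection, we will calculate the log ratio of knockdown to matched control activity. We will average these log ratios, calculate a 95% confidence interval across collections, and transform back to a fold change. A reduction will be reported as less Wnt activity released per cell.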